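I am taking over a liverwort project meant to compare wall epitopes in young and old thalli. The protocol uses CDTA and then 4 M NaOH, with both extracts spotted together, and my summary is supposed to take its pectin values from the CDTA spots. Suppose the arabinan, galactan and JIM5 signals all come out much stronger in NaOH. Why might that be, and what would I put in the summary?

I know spikemoss can behave this way, with JIM5 still binding after alkali. Even there, different pectin associations and poor CDTA penetration are only possible explanations, and I cannot assume a liverwort matches it.

I would check the signals using graded doses of polymer-specific enzymes against buffer controls, and try LM19 beside JIM5 for overlooked homogalacturonan. If the signals hold up, a summary of CDTA alone would omit most of what I detected. I will keep pectin and hemicellulose antibodies on both extracts and tabulate each extract's unsaturated readings per equal starting mass.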